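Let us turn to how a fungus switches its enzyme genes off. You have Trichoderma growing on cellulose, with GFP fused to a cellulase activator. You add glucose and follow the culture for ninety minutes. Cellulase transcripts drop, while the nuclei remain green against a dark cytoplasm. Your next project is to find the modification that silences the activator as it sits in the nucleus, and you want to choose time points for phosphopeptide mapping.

That project assumes the activator is still there, and your pictures cannot establish it. A cell can destroy the factor and spare its protease-resistant GFP. In this fungus, released GFP seems to stay in the nucleus. You could spend months seeking a modification on a protein that has largely gone.

So first repeat the switch, freezing biomass each time you image. Extract cold with protease inhibitors, load about 20 µg per lane, and run an anti-GFP Western blot that retains everything down to free GFP at 27 kDa. Include untagged and GFP-only controls, plus a stable fusion to reveal damage during extraction.

From unsaturated bands, track the loading-normalized full-length signal. Also divide full-length signal by the sum of all GFP-specific bands. If that fraction stays high, you can reasonably trust the fluorescence and plan your mapping. If it falls, read abundance from the full-length band, and consider destruction as an explanation for the shutdown.

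Breakdown inside nuclei is only inferred, so blot nuclear fractions before claiming a specifically nuclear loss.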